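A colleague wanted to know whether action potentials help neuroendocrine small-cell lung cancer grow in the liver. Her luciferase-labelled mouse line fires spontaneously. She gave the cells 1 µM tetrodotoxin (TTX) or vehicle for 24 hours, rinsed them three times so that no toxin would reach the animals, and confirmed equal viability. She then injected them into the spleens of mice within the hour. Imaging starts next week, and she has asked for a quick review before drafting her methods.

This design cannot show whether firing is required, because the block ended before tumour growth began. Excitable cells can compensate for a day of silence and become hyperactive on release. Her treated cells may therefore produce more tumour, falsely suggesting that firing restrains growth. Prompt injection is unlikely to help, since the rebound can happen in the liver.

The essential repair is to maintain inhibition while the cells grow.

1. Plate colony assays with vehicle, continuous 1 µM TTX, and 24 hours of TTX followed by washout. Expect fewer colonies under continuous block and more after washout. Equal short-term viability excludes neither effect. Include a non-excitable line, which should not respond.
2. Measure the activity marker phospho-CREB before treatment, during block and at several times after rinsing. Confirm any overshoot by patch clamp or calcium imaging if possible.
3. Since TTX is too toxic for systemic silencing, express the ligand-gated chloride channel PSAM4-GlyR alongside luciferase. Verify that its ligand, uPSEM817, suppresses firing in this line, as that depends on the chloride gradient.
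4. Inject cells with and without the channel, and give each group ligand or vehicle. Use 0.3 mg/kg intraperitoneally, five days a week. Test ligand withdrawal, and shorten the gaps if activity overshoots.
5. Begin on day three to study outgrowth. To study seeding, inhibit from injection onward.

She can conclude that firing promotes growth if verified, sustained inhibition lowers tumour burden and the specificity controls are unaffected. Larger tumours in her current treated mice would be compatible with that conclusion.

The animal evidence for this approach is limited, so she should estimate the effect size in a pilot. Rebound firing is inferred from signalling and growth, and its duration is unknown, so resting the cells before injection is no assured remedy.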